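Nora virus passes between fruit flies in their feces, usually unnoticed. I read that it is probably why some control stocks die early, making ordinary mutants seem long-lived. Repeating the cohorts doesn't help, since the infection stays with the stock.

Virus stocks have passengers too. A mutant and its repaired control may be correct at the target gene but differ at many others, which can produce the supposed effect. Either way, the comparison includes everything each lineage has collected.

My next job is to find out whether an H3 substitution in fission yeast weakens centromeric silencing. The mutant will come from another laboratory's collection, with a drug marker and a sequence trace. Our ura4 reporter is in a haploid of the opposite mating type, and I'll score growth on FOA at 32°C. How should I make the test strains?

The trace, like a virologist's target sequence, vouches for one gene. The rest of this lineage could supply a silencing defect or suppress one, and I'd blame H3. Unlike a fly infection, genetic changes can't be bleached away.

Budding yeast histone library strains may go diploid and still mate, giving misleading spore death, and even their strong phenotypes can fade or intensify when remade. I can only suspect that in fission yeast. So before crossing, I'll compare DNA content with known haploids and diploids. I'll integrate the allele into a fresh haploid, build a wild type with matching histone gene copies, and assay several independent isolates. Any silencing defect must recur and segregate with the allele before I assign it to H3.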